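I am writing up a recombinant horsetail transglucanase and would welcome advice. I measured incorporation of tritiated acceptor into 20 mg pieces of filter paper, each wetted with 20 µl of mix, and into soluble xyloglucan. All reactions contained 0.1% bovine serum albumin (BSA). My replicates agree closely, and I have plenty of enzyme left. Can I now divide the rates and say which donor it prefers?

Not yet, because even tight replicates can share a large bias. At 0.1% BSA, your enzyme may be stuck to the paper, reaching few chains. Around 3% can greatly increase paper activity while leaving xyloglucan activity almost unchanged, although your preparation needs its own check.

Keep your loading and run both donors at 0, 0.1, 0.5, 1, 3, 5 and 10%. In parallel, incubate acceptor-free mixes on humid paper overnight, elute for six hours, and assay on xyloglucan. Recovery is eluted activity divided by matched no-paper activity. Quote the ratio and BSA concentration where paper activity first approaches its maximum.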